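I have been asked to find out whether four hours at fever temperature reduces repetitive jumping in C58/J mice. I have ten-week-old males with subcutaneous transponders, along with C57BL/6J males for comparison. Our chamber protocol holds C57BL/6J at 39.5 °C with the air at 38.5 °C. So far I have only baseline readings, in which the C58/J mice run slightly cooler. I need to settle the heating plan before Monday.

The natural move is to reuse 38.5 °C, perhaps taking off a degree for safety. Either could overheat these mice. Body temperature settles some distance above the air, and that distance depends on strain: about 1 °C for C57BL/6J at this target, but about 6 °C for C58/J. They need only about 33.5 °C, and our usual setting would push them past 40 °C. Their cool baseline is no reassurance, because resting temperature does not predict the response to heat.

I will therefore pilot three C58/J mice at 33.5 °C, reading them every five minutes until stable and at least every twenty thereafter. Only if they level off below target will I add 0.5–1 °C. I will turn the chamber down if the hottest nears 40 °C, and remove and cool any mouse that reaches 40.5 °C or shows distress. Our veterinarian should agree these limits first.

The starting figure rests on one laboratory's experience, so I will accept it only if each mouse holds 39–40 °C throughout. Then I will heat the strains separately, matched on body temperature, and report both settings.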